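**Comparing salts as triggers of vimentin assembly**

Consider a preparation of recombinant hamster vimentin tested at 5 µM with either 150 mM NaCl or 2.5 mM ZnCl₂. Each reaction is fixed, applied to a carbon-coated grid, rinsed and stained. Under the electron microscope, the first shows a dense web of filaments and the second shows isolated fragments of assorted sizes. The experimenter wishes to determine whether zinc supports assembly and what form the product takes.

Such grids can seriously understate assembly, because zinc produces large bundles that are probably lost during preparation. The reaction should instead be performed on a glass slide and observed unwashed. Mix equal 5 µL volumes of 10 µM vimentin and 5 mM ZnCl₂ in place, then leave the drop under a coverslip for 15 minutes without letting it dry. Inspect large areas by differential interference contrast for long, thick fibres, using a protein-free slide for comparison. Fluorescently labelled vimentin verifies their composition. Retain electron microscopy for NaCl filaments, which are too thin to resolve optically.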